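**Signals without sources**

Whenever a detectable molecule survives separation from its source, measuring it can overstate what is present.

Consider antibody-secreting cells held in tiny open capture vessels. While they are loaded together, antibody from one reaches the vessels of others, making non-secretors appear productive. A soluble blocker, washed out before the assay, intercepts these strays.

Likewise, cells injected with a radioactive metal inside them release it on dying. It continues to circulate, so blood counts exaggerate their survival. Measuring donor DNA gives an independent check. Both methods are vulnerable because the detector cannot tell how its signal got there.

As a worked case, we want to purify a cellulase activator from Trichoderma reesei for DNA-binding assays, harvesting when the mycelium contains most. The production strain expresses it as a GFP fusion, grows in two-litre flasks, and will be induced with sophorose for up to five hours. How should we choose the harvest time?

Glowing nuclei offer a convenient guide, but the glow comes from a part that can outlast the whole. Like metal from dead cells, GFP from destroyed activator would still be counted, and we could harvest late and recover mostly fragments. No blocker intercepts this label, so the useful precedent is the independent measurement.

Because freed GFP apparently remains in this fungus's nuclei, sustained brightness with dark cytoplasm can accompany a shrinking stock of factor. Run a pilot, imaging and immediately freezing samples hourly. Extract cold with protease inhibitors and load about 20 µg per lane for an anti-GFP Western that spans the fusion and 27 kDa free GFP. Harvest when the unsaturated, loading-normalized full-length band peaks.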